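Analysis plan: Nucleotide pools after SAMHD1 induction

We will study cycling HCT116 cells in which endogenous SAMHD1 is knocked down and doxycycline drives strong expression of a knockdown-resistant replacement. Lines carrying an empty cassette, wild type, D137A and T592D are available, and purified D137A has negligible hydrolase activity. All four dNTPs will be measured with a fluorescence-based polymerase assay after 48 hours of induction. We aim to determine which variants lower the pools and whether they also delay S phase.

Controls. We will add a line expressing catalytic-site D207N as the hydrolase-dead reference. This choice matters most, because regulatory mutants can deplete dNTPs during overexpression despite appearing inactive after purification. Treating D137A as the null could make an effect of hydrolysis look independent of it. All lines will receive doxycycline, and SAMHD1 expression will be matched by immunoblot.

Predictions. We expect D207N near the empty cassette, allosteric D137A between empty cassette and wild type, and phosphomimetic T592D near wild type. Support for this order is limited and results differ among laboratories, so a pilot induction will check it and guide replicate numbers.

Primary outcome. For each dNTP, retained depletion will be R = (empty cassette − mutant) / (empty cassette − wild type). Zero denotes no depletion, and one denotes wild-type depletion. We will estimate confidence intervals across independent inductions and compare every mutant with both anchors. R will be interpreted only where wild type clearly lowers the pool. It will not be reported as a fraction of catalytic rate, because synthesis and consumption also set pool size.

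Validation. We will confirm that D207N gives R near zero before attributing depletion to hydrolysis. LC-MS/MS on parallel extracts will provide an independent ranking.

Follow-up. If D137A gives R above zero, we will reduce doxycycline until expression approaches endogenous levels, testing whether abundance compensates for poor activation. We will also repeat the induction in a knockout background, testing for help from residual native subunits. Neither explanation is established.

Phenotype. S-phase progression will be measured and analyzed separately. Variants with similar pools may behave differently, and the absence of a delay will not be taken as proof that hydrolysis is lost.

Scope. Conclusions will apply to overexpression in these cycling cells and will not be extended to endogenous expression or nondividing cells.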